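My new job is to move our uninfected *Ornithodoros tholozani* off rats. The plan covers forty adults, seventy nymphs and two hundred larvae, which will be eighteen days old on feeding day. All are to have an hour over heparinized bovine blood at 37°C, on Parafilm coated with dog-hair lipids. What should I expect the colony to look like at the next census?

The plan treats three very different body sizes alike. Warmth and odour can persuade an animal to try feeding, but they can't get it through a barrier that it is physically unable to manage. If the youngest stage is the one shut out, a population can look healthy for a long time while nothing replaces its older members.

For us, that would mean fed adults and older nymphs, more eggs, and a growing stock of flat larvae, with very few new first-stage nymphs. A total head count could even rise, and I might report success on a colony that had stalled.

That is the result to expect, since these larvae don't readily feed through membranes. Their size is the probable reason, though it isn't proven. What I couldn't have reasoned out is that they tolerate a night immersed in blood, and engorge there.

I'll therefore keep the membranes for nymphs and adults only. Eighteen days falls within the working range of 14–32 days after hatching, so the date can stand. I'll set up a few conical tubes, each with five larvae in 100 µL of heparinized bovine blood, overnight at 35°C. Next morning I'll wash them three times in phosphate-buffered saline, dry them and house the engorged ones individually, scaling up once nymphs emerge.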